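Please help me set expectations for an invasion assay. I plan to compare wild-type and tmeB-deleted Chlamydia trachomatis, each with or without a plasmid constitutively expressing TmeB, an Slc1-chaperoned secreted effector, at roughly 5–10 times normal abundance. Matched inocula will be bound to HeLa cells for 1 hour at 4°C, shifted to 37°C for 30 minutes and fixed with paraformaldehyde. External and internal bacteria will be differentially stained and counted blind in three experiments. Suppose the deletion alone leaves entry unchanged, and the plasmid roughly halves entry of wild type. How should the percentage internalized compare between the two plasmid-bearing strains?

Let's start with what the plasmid supplies. If it adds 5–10 units of TmeB, wild type carries roughly 6–11 and the deletion strain 5–10. That gap is only about 10–20%, and losing the native unit alone has no effect.

What else could extra TmeB do? It could occupy Slc1 and reduce export of entry effectors such as TarP. That might explain some or even all of the halving, but both strains carry nearly the same load. To separate them, we would need a sharp threshold within that small gap, which is unlikely. Plasmid burden and selection should likewise be shared.

Then we have the handling. Cold binding delays entry, and paraformaldehyde can make a few membranes leaky, so some internal bacteria may score as external. Both strains face these equally, and scoring the internalized fraction largely corrects for differences in attachment.

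We should expect similar internalization in the two plasmid-bearing strains, each about half the plasmid-free level. If wild type reaches 60%, for example, both should be near 30%. The plasmid won't restore the deletion strain to normal, because there was no defect to complement and it supplies an inhibitory excess. This comparison won't tell us whether that excess acts in the host cell or through chaperone competition.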